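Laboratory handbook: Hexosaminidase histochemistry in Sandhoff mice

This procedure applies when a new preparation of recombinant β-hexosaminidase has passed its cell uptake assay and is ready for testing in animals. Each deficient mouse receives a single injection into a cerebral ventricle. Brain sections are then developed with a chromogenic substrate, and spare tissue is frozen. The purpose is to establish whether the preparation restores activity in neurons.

Collect brains at 48 hours or later, and never reject a preparation on an earlier negative. Fast uptake in a dish, fast cerebrospinal fluid turnover and early detection in homogenates all encourage next-day collection, yet none measures buildup in neurons. By this route, β-galactosidase appears chiefly around vessels during the first day and in hippocampal neurons at about two days. Allow for a similar lag here.

1. Begin with a pilot over several days, placing its main group at 48 hours. The two-day figure rests on slender evidence from a different enzyme, so confirm it before committing a full cohort.

2. Assign additional mice to 72 to 96 hours. This covers slower arrival, although the time of strongest staining is unknown. First-day animals are worthwhile only for studying onset or the path of spread.

3. Calculate the penalty for delay. Internalized activity falls to a fraction 2^(−t/H) after time t, given intracellular half-life H. A nine-day half-life, as for β-galactosidase in fibroblasts, costs about a quarter over four days. Obtain H for your own preparation, remembering that neurons may differ. A long-lived enzyme should fade only modestly, whereas early collection may show no neuronal signal at all.

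4. Record vascular and neuronal staining separately, and include CA3. Strong vessel staining can dominate an overall score. Process wild-type tissue alongside to show the target pattern, and untreated Sandhoff tissue to show background.

5. When only vessels stain, repeat with a longer interval before altering the dose. The enzyme may still be on its way.

6. Compare spare tissue with the injected protein by Western blot. A predominance of the processed form supports entry into lysosomes, though it cannot reveal in which cells. Use the band sizes appropriate to hexosaminidase, because the roughly 20 kDa reduction used for β-galactosidase is specific to that enzyme.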